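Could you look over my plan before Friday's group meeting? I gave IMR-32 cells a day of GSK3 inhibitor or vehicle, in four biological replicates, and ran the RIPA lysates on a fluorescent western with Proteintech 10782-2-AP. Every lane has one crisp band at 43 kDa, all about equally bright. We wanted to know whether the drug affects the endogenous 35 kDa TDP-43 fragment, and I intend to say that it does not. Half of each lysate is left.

Reporting no effect would mistake an undetected fragment for an unchanged one. Your antibody can miss the basal fragment despite its overlapping immunogen, hiding a reduction exceeding 50%. Rerun the lysates with Abcam ab57105 at 1:1,000 overnight at 4°C and a near-infrared anti-mouse secondary. Evidence for this choice is sparse and mixed across labs, so compare both antibodies on vehicle lysate first. Once that fragment band is strong enough to measure after such a reduction, compare fragment/loading control and fragment/full-length between groups, using unsaturated, background-subtracted signals.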